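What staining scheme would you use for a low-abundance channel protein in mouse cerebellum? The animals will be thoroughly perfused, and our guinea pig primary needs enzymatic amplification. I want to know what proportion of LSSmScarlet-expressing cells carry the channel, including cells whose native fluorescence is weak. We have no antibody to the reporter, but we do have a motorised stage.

You need two signals from one cell, so preparing for one must spare the other. Routine clean-up steps can fail that test unnoticed, because damaged labels simply look absent. Amplification normally brings a peroxide block, which could remove all your red cells or leave a proportion based only on bright ones.

Don't trust the low dose: 0.3% for 15 minutes at room temperature can quench LSSmScarlet and its more stable variants outright.

Try far-red tyramide with no block, since good perfusion removes much blood-derived background. Include a section given tyramide without HRP conjugate to test for interference. Develop briefly, as reporter survival in the buffer's trace peroxide is uncertain, and check that weak cells remain visible afterwards. If they fade, or background demands blocking, record the red cells first, save the stage positions, and align the stained images to them.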